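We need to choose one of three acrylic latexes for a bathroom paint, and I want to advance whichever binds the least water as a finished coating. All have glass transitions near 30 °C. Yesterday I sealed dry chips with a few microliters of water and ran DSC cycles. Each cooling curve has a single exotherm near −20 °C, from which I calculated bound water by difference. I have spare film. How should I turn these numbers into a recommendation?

Remeasure on immersed films before ranking them. Yesterday's chips probably had too little time to absorb water, and cycling does not make up for that. Bound water can come out low by as much as half, with the freezing bound peak absent, so your apparent winner might just be the slowest absorber.

1. Weigh dry pieces of matching thickness and annealing history, then submerge them in plenty of deionized water for seven days at room temperature.
2. Weigh companion pieces daily. If any binder is still gaining, label the ranking as a seven-day comparison.
3. Seal and weigh the soaked pieces in hermetic pans. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then analyze the following cooling scan.
4. Calculate bound water per gram as (wet mass − dry mass − Q/ΔH)/dry mass, where Q is the heat of the peak near −20 °C. Use one stated ΔH throughout, such as 290 J/g.

Check that the values roughly follow the weight gains, then advance the lowest binder if its lead exceeds replicate scatter.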